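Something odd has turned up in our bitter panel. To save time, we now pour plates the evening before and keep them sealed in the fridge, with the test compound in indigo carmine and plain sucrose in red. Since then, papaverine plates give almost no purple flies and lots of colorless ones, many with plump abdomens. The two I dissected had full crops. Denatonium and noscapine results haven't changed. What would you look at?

I'd look first at the indigo carmine, because papaverine makes it less visible over time. Full crops mean the colorless flies are feeding. If the blue is lost, flies that ate only papaverine look empty and those that ate both foods look red, which explains the missing purples and exaggerates avoidance.

Put papaverine in sulforhodamine B (0.5 mg/mL) and plain sucrose in indigo carmine (0.25 mg/mL), with no dye swap. Overnight storage probably made things worse, but same-day plates can lose blue too. Alternate positions, and measure dye preference on separate plates of red against blue sucrose.

The chemistry is uncertain, with two main possibilities:

- Papaverine and the dye may precipitate together, since protonated alkaloids can form poorly soluble salts with anionic dyes. Look under the stereoscope for blue specks in paler agar. This would also lower the dissolved drug dose.
- The dye may be fading chemically in that mix. Indigo carmine is sensitive to oxidation, light and pH, and you'd see evenly pale or yellowish food without particles. Use fresh dye, keep it dark, and compare the pH with your other mixes.

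Before pouring ahead again, make your usual liquid mix with each dye alone, papaverine alone and each dye with papaverine. Refrigerate overnight, then spin alongside fresh equivalents and compare the supernatants by eye, or at 610 nm for blue. A colored pellet under paler liquid means precipitation, while color loss without one means fading. Crystals in papaverine alone mean the drug itself is dropping out, which gets more likely near neutral pH. Also squash a few colorless flies on white filter paper to check for faint blue. If fresh plates with papaverine in red also misbehave, use an undyed CAFE assay.

Repeat the runs with papaverine in blue, including any from before the switch, because rescoring can't recover the mixed feeders that looked red. The denatonium and noscapine results can stand, and you can swap dyes for those as long as both stay visible.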